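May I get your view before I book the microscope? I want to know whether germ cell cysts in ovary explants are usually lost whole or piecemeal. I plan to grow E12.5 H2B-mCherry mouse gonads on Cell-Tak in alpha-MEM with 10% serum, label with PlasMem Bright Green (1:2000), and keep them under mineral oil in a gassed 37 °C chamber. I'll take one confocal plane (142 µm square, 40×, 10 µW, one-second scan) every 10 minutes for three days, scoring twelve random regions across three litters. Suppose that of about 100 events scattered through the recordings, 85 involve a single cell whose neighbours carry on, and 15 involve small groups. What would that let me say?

On its face, 85 single-cell events out of 100 says that loss is mostly piecemeal. What gives me pause is three days of laser exposure, since light damage could kill connected cells together and distort the pattern.

Let me put a size on that. You'd take 432 scans at 10 µJ each, so roughly 4 mJ per field. That is about 0.05 J/cm² per frame, or 20 J/cm² spread over three days, which is gentle. Accumulating damage should also crowd the deaths towards the end, whereas yours are scattered throughout. And if light did kill clusters, it would inflate the 15 group events, so removing its contribution would only strengthen the single-cell majority.

A whole cyst dying should generally take several adjacent cells with it, even in one plane, and your labels let you watch one nucleus condense and fragment while the germ cells beside it persist. So I'd book the microscope. That result would let you say that, in these explants, cysts usually lose cells piecemeal, with about 85% of observed events involving one cell.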